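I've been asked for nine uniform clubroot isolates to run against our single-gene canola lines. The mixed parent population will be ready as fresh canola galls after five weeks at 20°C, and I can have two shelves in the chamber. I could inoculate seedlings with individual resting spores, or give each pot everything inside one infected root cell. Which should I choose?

On paper I'm choosing between one founder and thousands. But the thousands all developed behind the same wall, so they aren't independent draws from the population. A group produced in one enclosure may be mostly copies of one ancestor, in which case its size improves the odds of establishment without adding much variation.

That is probably the position inside a clubroot cell, although it's an inference, and seedling infection may also thin out genotypes. If I rejected the cell as too mixed, I'd be accepting a success rate under 15%, and could fill both shelves without getting my nine.

I'll take the cells. Isolates raised from one intact, washed cell are usually nearly pure, and I can expect galls in about four-fifths of pots or more. Fifteen pots should leave a margin.

After digestion I'll pick cells with sharp outlines, no internal boundaries and no leaks. Each goes through fresh water drops until I see no free spores, then gets about 12 minutes of gentle vortexing with beads in 100 µL of water, and goes onto three seedlings.

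An occasional isolate remains mixed, so I'll save parental DNA, screen every isolate with markers, and confirm at 40× or more. Those with about 1% mixed SNP calls or less go onto the resistance lines, labelled nearly pure and not clonal.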